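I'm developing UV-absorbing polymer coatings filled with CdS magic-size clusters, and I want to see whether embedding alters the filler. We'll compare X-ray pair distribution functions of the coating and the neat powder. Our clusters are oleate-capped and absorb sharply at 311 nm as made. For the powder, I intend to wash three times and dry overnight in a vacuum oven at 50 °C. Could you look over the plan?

You could end up blaming the polymer for changes made while preparing your baseline. Washing can convert some oleate clusters to quantum dots, adding long-range order, and 50 °C can switch even dry clusters to the 322 nm isomer.

Remake the filler for both samples using phenylacetic acid in the cadmium precursor. Wash sparingly, vacuum-dry briefly without heat, and keep everything cool through storage and scattering. This hasn't worked uniformly across labs, so confirm at each stage that the 311 nm peak holds and no longer-wavelength absorption appears.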